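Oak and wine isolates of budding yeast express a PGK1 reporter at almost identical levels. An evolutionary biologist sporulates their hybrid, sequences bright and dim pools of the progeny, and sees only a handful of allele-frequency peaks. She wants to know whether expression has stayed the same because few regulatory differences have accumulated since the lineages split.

Concluding that few differences exist would mistake blocks with little net effect for blocks without functional variants.

Let one parent's allele have effect a, and its neighbor effect b. Offspring retain the parental pairing with probability 1 − R and switch it with probability R. The first locus therefore shows

a + b(1 − R) − bR = a + b(1 − 2R).

When b = −a, only 2aR remains. Sorting amplifies this remainder, but enlarging R requires meiosis.

The first meiosis gives R = r. Under random mating, about half of later diploids are locally heterozygous, so each further meiosis adds about r/2. For close loci, n meioses thus give R ≈ r(n + 1)/2, and three nearly double the visible effect.

She should therefore add two rounds of random bulk mating and sporulation in large, unselected populations, then sort, sequence and count peaks in both directions.

How often cancellation matters is uncertain, and laboratories' findings differ. She should check whether flat regions reproducibly become opposing peaks before drawing her evolutionary conclusion.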